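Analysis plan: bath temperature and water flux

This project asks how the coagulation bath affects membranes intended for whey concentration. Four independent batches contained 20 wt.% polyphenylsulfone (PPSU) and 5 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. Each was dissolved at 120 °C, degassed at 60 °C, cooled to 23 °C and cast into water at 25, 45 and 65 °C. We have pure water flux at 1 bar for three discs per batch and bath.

Differences in flux arise from the pore structure that forms as a film exchanges solvent for water. They can be assigned to the bath provided that the films start from equivalent, uniform solutions.

That condition can fail at 20 wt.% PPSU with 10–15 wt.% F127. Such mixtures are two-phase at room temperature and above, and need chilling to about −16 °C and an unheated return before casting. Our batches contain 5 wt.%, about half the miscibility limit at 25 °C. They are single-phase at the casting temperature, so the preparation stands and the ordinary analysis applies.

1. We will average the three discs for each batch and bath, because they are subsamples.
2. We will plot these means against bath temperature, joining points from the same batch.
3. We will fit an analysis of variance with bath temperature as a factor and batch as a block, and inspect the residuals.
4. We will report differences from the 25 °C bath with 95% confidence intervals.

Lower flux from warmer baths is plausible at this loading and will be read as a bath effect.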